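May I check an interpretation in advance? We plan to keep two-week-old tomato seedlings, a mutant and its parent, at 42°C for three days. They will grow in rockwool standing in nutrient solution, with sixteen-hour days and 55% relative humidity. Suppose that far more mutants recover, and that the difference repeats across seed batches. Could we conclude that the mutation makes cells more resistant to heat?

Your treatment imposes a long period of strong evaporation along with the high temperature. Under those circumstances, survival can depend on the balance between water leaving and water entering, and wet surroundings at the intake don't ensure that it keeps pace.

At your settings the vapor pressure deficit is about 3.7 kPa. A mutant with tighter stomata might outlast its parent with no change in cellular resistance, so you could conclude only that it survives this regime better.

In young hydroponic rice, days of comparable heat probably kill partly through shoot dehydration, and near-saturated air improves survival although it limits cooling. Tomato may strike a different balance, so check before borrowing that explanation. Repeat the comparison at 55% and near saturation, choosing a duration that leaves survival intermediate. Record leaf temperature and stomatal conductance, and sample relative water content for at least 36 hours. If the mutant stays wetter at 55% and its advantage contracts in humid air, water retention probably contributes. An advantage that survives saturation, with similar leaf temperatures and water contents, would support the additional protection you have in mind.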